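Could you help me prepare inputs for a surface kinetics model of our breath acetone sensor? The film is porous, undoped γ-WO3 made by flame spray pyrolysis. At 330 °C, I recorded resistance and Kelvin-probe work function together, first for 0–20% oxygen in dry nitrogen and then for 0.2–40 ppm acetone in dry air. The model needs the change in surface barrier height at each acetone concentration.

Your barriers depend on the slope linking resistance to band bending, and the oxygen run may not supply it. On this material, resistance R and work function φ can be non-monotonically related even in dry oxygen mixtures. Molecularly adsorbed oxygen may alter surface dipoles without a matching resistance change. The evidence is limited, so test your film.

First, plot R and φ separately against oxygen concentration. Keep that reference only if both rise reversibly and ln R is linear in φ. Otherwise, leave it unfitted, since a forced line would pass an arbitrary scale into your model.

Next, fit the acetone run alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. It can be log-linear even when the oxygen run fails, and its slope is then your better guide. An m near one is consistent with depletion-controlled transport.

Finally, calculate qΔVs = m_ref·kT·ln(R/R_air), assuming an unchanged bulk. Without an independently validated m_ref, run the model over plausible values, including one and your fitted m. A proportional dipole contribution can hide in a straight line, so report the barriers as ranges.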